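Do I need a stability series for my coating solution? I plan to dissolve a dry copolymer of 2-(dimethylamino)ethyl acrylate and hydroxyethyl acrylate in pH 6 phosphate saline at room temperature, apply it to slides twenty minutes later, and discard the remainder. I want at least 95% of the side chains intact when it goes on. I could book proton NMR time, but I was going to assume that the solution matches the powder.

Your assumption is fine. People get into trouble when they hold these solutions for many hours or days and count on acid to protect them. Dropping from pH 7.4 to 5 buys around tenfold where base catalysis predicts 250-fold, and hydrolysis is fastest at the start. You, however, will use yours after twenty minutes. Within an hour at room temperature, anywhere from pH 5 to 7.4, you can expect less than 1% loss, comfortably inside your 5% allowance. Skip the kinetics, dissolve the powder and coat your slides.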